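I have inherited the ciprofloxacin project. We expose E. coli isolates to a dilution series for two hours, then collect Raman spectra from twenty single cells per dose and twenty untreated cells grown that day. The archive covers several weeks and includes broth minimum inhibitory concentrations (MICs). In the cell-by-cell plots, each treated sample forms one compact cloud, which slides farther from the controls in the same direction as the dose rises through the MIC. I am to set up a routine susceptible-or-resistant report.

My inclination is to average each sample and use a linear classifier. When would that mislead me? It fails when some cells move up a spectral signature and others move down it, as can happen with gentamicin or amoxicillin. The mean then hides the response, and I would need to classify cells separately with a nonlinear model and count votes.

Here the cells travel together in one direction, including near the MIC. There is nothing to cancel. The mean represents them well and reduces noise, so I will use it.

1. I will remove cosmic-ray spikes, correct the background, crop to 650–1750 cm⁻¹ and normalise each spectrum.

2. For each isolate, day and dose, I will calculate D = mean(treated) − mean(controls). Using that isolate's controls from the same day limits the influence of strain differences and instrument drift.

3. I will label D "inhibited" if the dose is at or above the isolate's broth MIC, and "not inhibited" otherwise.

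4. I will fit a linear support vector machine to these averaged differences, choosing its cost using only the training folds.

5. I will test on whole days left out of training, and on whole isolates as far as the archive allows. Resistant isolates called susceptible get their own count, since those are the most serious errors.

6. I will report susceptible when the model says "inhibited" at the susceptible breakpoint, and resistant when it says "not inhibited" at the resistant breakpoint. Anything in between or contradictory goes to broth testing.

7. I will subsample treated and untreated cells to see whether fewer than twenty give equally stable calls.

That is all this job needs, and I can start preprocessing today.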